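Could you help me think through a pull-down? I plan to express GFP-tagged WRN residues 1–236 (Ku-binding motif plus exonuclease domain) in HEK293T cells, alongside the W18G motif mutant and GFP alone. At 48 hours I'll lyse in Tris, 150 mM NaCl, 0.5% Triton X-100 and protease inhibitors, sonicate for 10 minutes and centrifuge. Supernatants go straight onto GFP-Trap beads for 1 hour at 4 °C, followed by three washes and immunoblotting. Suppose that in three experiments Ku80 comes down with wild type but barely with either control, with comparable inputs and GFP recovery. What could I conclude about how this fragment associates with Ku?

You could conclude that WRN 1–236 associates with Ku in cell extract, and that the association depends strongly on W18 in the Ku-binding motif. The rest of WRN need not be present in your construct for it to recover Ku.

GFP alone shows that Ku80 is not simply sticking to the tag or beads. Comparable inputs and GFP recovery show that the mutant's failure is not due to poor expression or capture, and three experiments make a chance difference in washing unlikely. Since Ku80 exists as a heterodimer with Ku70, it is a reasonable readout for the complex.

With Ku, I would always consider nucleic acid bridging. Sonication creates many DNA ends, Ku binds them tightly, and your lysate has no nuclease or ethidium bromide. The exonuclease domain could in principle capture DNA that happens to carry Ku. For that to explain your result, though, W18G would have to abolish the fragment's nucleic acid binding. W18 lies in a short N-terminal motif outside the folded exonuclease domain, which begins around residue 38, so the mutant should retain that domain's DNA-binding surface. Both fragments encounter the same sheared DNA and RNA, and simple bridging would bring Ku down with both. The barely detectable signal with W18G therefore indicates that bridging alone contributes little.

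The result fits Ku recognizing the motif through a protein contact, although a pull-down from lysate does not by itself establish direct binding or tell you whether the recovered Ku is also holding DNA. I would report it as follows: “GFP-WRN 1–236 co-precipitates Ku80 from HEK293T extracts, and this association requires an intact N-terminal Ku-binding motif.”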